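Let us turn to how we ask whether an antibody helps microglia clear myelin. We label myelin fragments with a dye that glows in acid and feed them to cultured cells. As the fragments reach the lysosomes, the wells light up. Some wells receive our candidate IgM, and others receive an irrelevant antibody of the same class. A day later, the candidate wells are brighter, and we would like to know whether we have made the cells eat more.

You cannot answer yet, because you have not seen what they eat without either antibody. An irrelevant IgM is not necessarily inert, and it can reduce uptake over a day. Imagine that baseline is 90 units, your candidate leaves it at 90, and the control lowers it to 60. You would announce a 50% increase that never happened.

So every plate needs a third condition, with cells, myelin and matched vehicle. Subtract background and form three ratios. Candidate over vehicle asks whether uptake rose. Control over vehicle asks whether the control moved. Candidate over control asks whether any rise is particular to your antibody.

Do at least three independent experiments, calculate confidence intervals on the log ratios, and convert back. Claim stimulation only when the first ratio's interval sits wholly above one, and specificity only when the third's does as well. Show your readers all three.

We do not know how widely control IgMs behave this way, because the evidence is slim. Check control against vehicle afresh whenever you change cells, product, readout or duration.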